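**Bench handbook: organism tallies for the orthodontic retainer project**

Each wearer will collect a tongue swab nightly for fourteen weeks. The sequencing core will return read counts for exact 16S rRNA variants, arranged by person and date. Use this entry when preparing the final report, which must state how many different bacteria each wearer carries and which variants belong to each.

1. Shortlist pairs correlated within a wearer in counts and proportions. Merge nothing yet, because some tongue variants from different families move nearly identically.
2. Classify both against a curated oral reference, then BLAST whole genomes of those taxa and close relatives, recording the best full-length matches. Whole genomes expose differing gene copies.
3. Separate variants that fit different taxa and match each other's genomes poorly. Below about 90% is clearly poor, since copies usually share about 99%.
4. If one genome holds both, merge provisionally when their read ratio stays near its copy ratio. Split them if it drifts beyond noise or either is abundant alone, since residents can differ from references.
5. Leave similar pairs without a common genome unresolved, because references are incomplete. Count both ways.

A trainee asks, "How much can I trust this, and what if it gives no answer?"

It is workable, but how often it errs hasn't been established, and a reference match cannot prove shared cells. If a critical conclusion depends on the pair, sequence that wearer's isolates. Otherwise, submit both counts.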